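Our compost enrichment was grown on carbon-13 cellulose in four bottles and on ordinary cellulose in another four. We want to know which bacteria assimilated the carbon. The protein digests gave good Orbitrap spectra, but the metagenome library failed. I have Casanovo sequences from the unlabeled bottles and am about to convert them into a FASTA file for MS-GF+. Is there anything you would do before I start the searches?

The usual choice is to export every sequence for maximum coverage, but that lets incorrect versions of a peptide compete with the correct one. A version of equal mass, tailored to your spectrum, may take first place and clear the decoy threshold, hiding a cellulose consumer's label. Rejecting that hit later does not bring back the runner-up.

Write only sequences with Casanovo scores above 0.99 to your FASTA file. Run MS-GF+ without cleavage, at a 1% false discovery rate. With fewer rivals present, this smaller database can deliver more correctly identified labeled peptides.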